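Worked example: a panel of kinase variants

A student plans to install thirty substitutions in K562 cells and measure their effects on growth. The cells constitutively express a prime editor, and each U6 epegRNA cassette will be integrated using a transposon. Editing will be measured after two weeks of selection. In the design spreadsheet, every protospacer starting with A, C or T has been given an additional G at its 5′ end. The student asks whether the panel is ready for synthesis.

A hurried review might reject these 21-nucleotide spacers by borrowing a rule from virus-like particle delivery. In that setting, editor and guide arrive once in limited amounts, and an overhanging G can substantially reduce editing. Here, both components are replenished throughout the experiment, so the same penalty should not be assumed. The student should keep the added G, which supports U6 initiation and is often tolerated under sustained expression, and synthesize the panel. As usual, each edit should be confirmed by sequencing before its effect on growth is interpreted.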